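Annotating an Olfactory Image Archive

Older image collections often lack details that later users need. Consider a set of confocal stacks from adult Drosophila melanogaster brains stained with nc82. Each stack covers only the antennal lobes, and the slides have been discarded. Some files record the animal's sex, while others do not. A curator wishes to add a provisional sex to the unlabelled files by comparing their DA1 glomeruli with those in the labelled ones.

Glomeruli are the weaker choice whenever a stack includes the protocerebrum, whose male-enlarged arch, ring and lateral junction allow almost certain identification by eye. These files contain only antennal lobes, so that evidence is not being overlooked, and the curator should proceed. Outline DA1, express its volume as a fraction of the lobe, and set a cutoff between the labelled males and females. Call values above it male. Estimate the error rate on labelled files that were not used to set the cutoff, and keep the annotations provisional, because the sexes overlap.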